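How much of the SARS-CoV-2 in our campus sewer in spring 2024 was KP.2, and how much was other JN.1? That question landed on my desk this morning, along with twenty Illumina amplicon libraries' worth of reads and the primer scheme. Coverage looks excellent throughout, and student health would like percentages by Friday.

I should fit haplotypes with WEPP and leave lineage totals until last. I'll give it the reads, primers, reference and whole mutation-annotated tree covering that semester. Once it has selected supported genomes and estimated their proportions, I'll sum KP.2 with its descendants separately from other JN.1.

Standard Freyja would be quicker, but it reduces each lineage to a single barcode. Actual JN.1 descendants had extra mutations, some also found in KP.2, so their abundance could land in the wrong group. That bias survives excellent coverage and stays invisible to bootstrap intervals.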